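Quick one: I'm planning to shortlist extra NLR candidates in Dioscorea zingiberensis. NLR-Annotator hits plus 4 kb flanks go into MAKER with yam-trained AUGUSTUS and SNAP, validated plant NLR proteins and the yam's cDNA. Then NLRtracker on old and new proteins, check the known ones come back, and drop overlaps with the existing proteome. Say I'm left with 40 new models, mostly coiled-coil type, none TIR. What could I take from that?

I start with what these tools respond to: NLR-like motifs and domains. A dead gene carries those too, and AUGUSTUS or SNAP can splice around a stop codon or frameshift to make a tidy protein. So even with no extra functional NLRs in this yam, I'd expect some new models. Recovering the known ones shows sensitivity but can't exclude that. Pseudogenes could be a sizeable share, which matters for a functional gene count but mainly affects ranking in a shortlist.

Could something be hiding TIR genes? A long intron could put an N-terminal exon beyond the 4 kb flank, but that would clip occasional models, and hardly erase a whole class while sparing coiled-coil domains. Yam is a monocot, and monocots lack canonical TIR-NLRs, so zero is what I'd expect.

I'd take the result as about 40 plausible NLR candidate loci missing from the existing annotation, with a class composition that fits the lineage. That meets your aim, although it doesn't establish resistance function. I'd rank highest those with a complete NB-ARC domain, LRRs and cDNA-supported junctions, and inspect any with odd tiny introns or ends near the window boundary. I'd keep intact models lacking cDNA support, since many NLRs are weakly expressed.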